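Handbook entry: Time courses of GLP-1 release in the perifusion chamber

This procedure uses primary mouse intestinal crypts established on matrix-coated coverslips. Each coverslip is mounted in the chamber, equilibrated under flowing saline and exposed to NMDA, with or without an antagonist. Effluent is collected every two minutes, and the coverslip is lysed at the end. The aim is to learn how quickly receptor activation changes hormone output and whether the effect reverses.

1. Keep 1.2 mM Mg²⁺ in all rinses and, by default, every reservoir. Omitting it unblocks NMDA receptors, but crypts can detach rapidly and be carried away. Calcium does not ensure attachment, probably because integrins need Mg²⁺, and tolerance in GLUTag cells is no guide.

2. Prepare saline containing, in mM, 138 NaCl, 4.5 KCl, 4.2 NaHCO₃, 1.2 NaH₂PO₄, 2.6 CaCl₂, 1.2 MgCl₂, 10 HEPES and 1 glucose, at pH 7.4. Add 0.1% fatty-acid-free BSA and 10 µM glycine, the co-agonist.

3. Qualify any reduction on spare coverslips at 1.2, 0.6, 0.3 and 0.1 mM Mg²⁺, using the real flow rate and duration. Compare crypt counts in fixed fields before and after, LDH leakage, baseline output and the forskolin/IBMX response. Adopt the lowest concentration that matches 1.2 mM. The detachment warning is one laboratory's unquantified observation, so these workarounds need validating on our rig.

4. Allow for remaining block. A neuronal estimate of the unblocked fraction is 1 / (1 + [Mg²⁺] × exp(−0.062V) / 3.57), in mM and mV. At −60 mV it is about 7% at 1.2 mM, so a flat trace cannot exclude receptors.

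5. If no reduction is tolerated, relieve the block with modest KCl depolarization. Run a KCl-only chamber, because potassium itself evokes release. Alternatively, use GLUTag cells without Mg²⁺ after confirming subunit and hormone expression. They suit GLP-1 but model PYY poorly.

6. Apply antagonists alone and with NMDA plus glycine, since blockade may raise or lower release. Pilot 10 and 300 µM glycine, which can alter the effect. GluN1 knockdown in the line checks specificity.

7. Spin the fractions to remove cells and inspect every coverslip before lysis. Lost crypts shrink the denominator of 100 × released / (released + lysate), so distrust any rise accompanied by bare patches or lower total hormone.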